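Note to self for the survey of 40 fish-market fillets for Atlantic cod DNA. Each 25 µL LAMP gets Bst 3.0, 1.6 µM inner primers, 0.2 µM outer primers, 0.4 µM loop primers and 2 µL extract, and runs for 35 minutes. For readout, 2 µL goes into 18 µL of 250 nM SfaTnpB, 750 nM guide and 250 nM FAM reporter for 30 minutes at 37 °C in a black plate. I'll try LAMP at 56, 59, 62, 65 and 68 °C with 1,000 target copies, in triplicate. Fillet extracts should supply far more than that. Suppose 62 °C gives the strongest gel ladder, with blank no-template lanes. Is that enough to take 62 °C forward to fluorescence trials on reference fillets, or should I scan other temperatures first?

A ladder tells us that LAMP made plenty of DNA, whereas the nuclease reports one particular sequence, so we should ask whether the gel could favour the wrong temperature. Bst 3.0 can make ladders from primers alone, but our blank no-template lanes argue against that. An endpoint gel also ranks reactions poorly once they plateau. However, we only need a dependable temperature, and we have amplified 1,000 copies when the fillets should supply far more.

Next we follow what travels into the readout. The primers are single-stranded DNA, so they can compete with the reporter for cleavage. Assuming two of each type, the tenfold dilution leaves at most 440 nM, comparable to the reporter. That could slow the signal, but good amplification consumes primers, so it gives us no reason to prefer a weaker reaction. Magnesium, nucleotides and active polymerase come across too, but they are diluted and would accompany any temperature we chose. The LAMP heat never reaches SfaTnpB, which works separately at 37 °C.

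The extract could bring inhibitors, although it is only 8% of the reaction and we expect abundant target. It could also bring DNA from a related fish that our primers amplify. Discrimination would then depend on the guide and its adjacent motif, and scanning more temperatures with cod target alone would tell us nothing about that. These are the questions the reference fillets will answer.

Finally, opening tubes for gels and transfers can release amplicon, which could make a later sample look like cod. That is a handling risk at any temperature.

We should take 62 °C forward without another scan. I am confident it is a sound working choice, even if it is not the exact optimum. We will open finished reactions well away from extraction and setup, and carry an extraction blank through to fluorescence alongside the reference fillets.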